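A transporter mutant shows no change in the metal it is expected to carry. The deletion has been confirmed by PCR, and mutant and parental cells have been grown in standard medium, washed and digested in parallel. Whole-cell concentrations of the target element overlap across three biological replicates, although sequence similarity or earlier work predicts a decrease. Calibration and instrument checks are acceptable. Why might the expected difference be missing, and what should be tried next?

Most likely, standard medium supplies enough metal for other uptake routes to cover the loss. Many high-affinity transporters are barely expressed until the metal is scarce, so the parent may not be using this one either.

Repeat the comparison in defined medium with the metal at its usual concentration, a tenth, a hundredth and none added. Use acid-washed plasticware, pre-grow for six to eight generations to run down stores, and harvest in exponential phase at matched density. Run growth curves first, then measure content where the parent still grows well and the mutant begins to lag. Use five or six independent cultures, since three can easily miss a 20% difference, and include a known uptake mutant if available.

The next possibility is that surface-bound or precipitated metal hides the difference. Split a culture and compare your usual wash with two quick, cold washes in 1 to 10 mM EDTA, followed by a metal-free rinse. A large drop with unchanged potassium points to external metal rather than leakage. Carry cell-free medium through the procedure to reveal precipitates or contamination, and normalise to dry mass or sulfur in case the deletion alters cell size.

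Alternatively, the protein may move metal between compartments, leaving the total unchanged. If it localises to an internal membrane, a metal-responsive reporter, metalloenzyme activity or isolated organelles will tell you more than whole cells.

If limitation and washing reveal nothing, measure uptake over roughly 1 to 10 minutes with an enriched stable isotope or radiotracer, because slower uptake can still reach the same final content. Deleting the likeliest backup transporter also helps, as a double mutant worse than either single supports redundancy. Confirm any phenotype by restoring the gene.

Before growing anything, look at any other elements recorded in your existing runs. Sequence similarity predicts transporter family better than substrate, and a shift in another metal may be your best lead, though it can be indirect. If this is an iron or copper transporter in budding yeast, check molybdenum, which can rise when uptake is impaired even if both metals read normal. This may not hold in every medium, and mitochondrial defects also raise it, so follow up a rise by testing whether extra iron or copper reverses it and checking growth on glycerol with and without the supplement.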